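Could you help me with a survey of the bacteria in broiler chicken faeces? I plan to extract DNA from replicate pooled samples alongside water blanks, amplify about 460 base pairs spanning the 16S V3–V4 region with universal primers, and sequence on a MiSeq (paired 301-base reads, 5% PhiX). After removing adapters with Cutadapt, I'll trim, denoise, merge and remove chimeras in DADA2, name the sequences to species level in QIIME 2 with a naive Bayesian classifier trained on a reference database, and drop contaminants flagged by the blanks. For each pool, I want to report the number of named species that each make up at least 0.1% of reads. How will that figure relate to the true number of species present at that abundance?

I'll start with whether the sequences survive processing. Paired 301-base reads across 460 bases overlap by about 140, leaving room for moderate trimming. With tens of thousands of retained reads per pool, 0.1% means tens of reads, so detection should be adequate.

Naming worries me more. To be counted, a species needs a distinctive V3–V4 sequence and a named reference. Close relatives among lactobacilli, enterococci and enterobacteria can be identical or nearly so here, and will be merged or left at genus level. Many chicken gut Lachnospiraceae and Oscillospiraceae have only placeholder labels. These groups are major residents, so I expect large losses, with their size depending on the database.

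Could anything push the count back up? One genome can yield several sequence variants, but these mostly collapse under one name. A sparse database can confidently assign the wrong species, but that usually swaps a name without adding one. Copy number, lysis and primer biases move species across the threshold in both directions, so I wouldn't expect them to make up the shortfall.

I therefore expect your figure to underestimate the true number, probably substantially, with some names also wrong. I would report it as the number of species assignable with that database version, alongside the fraction of reads unnamed at species level and the numbers of sequence variants and genera above 0.1%, keeping unnamed reads in the denominator. If species richness itself matters, I would use shotgun metagenomics on a few pools to measure the gap.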